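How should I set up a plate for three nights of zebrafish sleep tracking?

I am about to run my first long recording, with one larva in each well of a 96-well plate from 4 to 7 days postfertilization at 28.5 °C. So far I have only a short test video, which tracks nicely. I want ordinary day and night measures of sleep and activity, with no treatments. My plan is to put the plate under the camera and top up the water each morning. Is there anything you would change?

I would seal the plate with clear qPCR adhesive film and drop the morning visits. Open wells get saltier as they evaporate: losing a fifth of the water raises the concentration by a quarter. Each top-up then dilutes the medium abruptly and disturbs the fish.

Suffocation is the natural worry, but larvae of this age tolerate sealing without evident harm. Their behavior is reportedly stronger and longer lasting, although the gain is unquantified and steady salinity is only the likely reason.

On the evening of day 4, fill the wells to about the rim with embryo medium, roughly 650 µL in common square wells. Dry the rims, lay the film from one edge, and press around every well. Some will trap bubbles, which can confuse tracking, so load spare larvae and exclude those wells.

Set movement thresholds through the film, checking against video in light and darkness. Then leave it closed, without feeding or refilling. Afterward, exclude any further wells with bubbles or leaks, and confirm that controls were still highly active on the last day.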